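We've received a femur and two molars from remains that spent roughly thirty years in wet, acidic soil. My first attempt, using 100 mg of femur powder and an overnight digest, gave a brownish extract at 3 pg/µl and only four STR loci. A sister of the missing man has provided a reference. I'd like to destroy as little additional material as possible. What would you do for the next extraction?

I'd use about 50 mg of cementum-rich root from the better molar, with full demineralisation and a silica purification designed for short fragments. First, though, see what you can recover from the material already used. The brown colour suggests humic inhibitors, probably on top of degradation, so 3 pg/µl may be an underestimate.

Check the internal PCR control and degradation index, and requantify at 1:5. If the control recovers or the corrected concentration rises, clean up the extract on silica and try again. Spiking it into control DNA is a clearer inhibition test if the dilution is undetectable. If you kept any undigested bone pellet, redigest it, since it may hold better DNA than the first extract.

For the tooth, have the dental features recorded, clean the surface, and remove the outer root at low speed to avoid heating. Keep the crown and second molar intact. Predigest for 15 to 30 minutes to shed contaminants, saving that fraction. Then rotate in 1 ml of fresh 0.5 M EDTA, pH 8, with 0.25 mg/ml proteinase K and 0.05% Tween 20 at 37°C for 24 hours, renewing the buffer for another day if powder remains. Purify by the Dabney method, adding a wash if colour persists, and elute in about 30 µl in a low-binding tube. Carry a reagent blank throughout, and practise on non-case material if the method is new to you.

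If you get around 100 pg or more per reaction, amplify in duplicate with a kit rich in short amplicons. If the DNA is clean but scarce or badly fragmented, send the extract for mitochondrial sequencing and SNP capture before cutting anything else. Dense femoral midshaft cortex would be my last resort.

A sister with the same mother shares his mitochondrial type, but cannot help with Y-STRs. A partial STR profile against one sibling may be inconclusive, so ask now about a parent, child or further siblings.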